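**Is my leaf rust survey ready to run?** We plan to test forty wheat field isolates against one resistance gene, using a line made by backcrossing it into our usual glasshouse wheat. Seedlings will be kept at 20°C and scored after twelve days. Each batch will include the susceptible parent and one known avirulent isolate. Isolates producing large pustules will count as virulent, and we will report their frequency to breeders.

**Best answer:** Every conclusion about your gene will come through one stock, apparently chosen for convenience. Long-kept stocks have peculiarities of their own, which get credited to whatever is under test. In the worm C. elegans, a stock lacking ceh-17 sleeps about normally around moulting, so the gene looks unnecessary until crossing to wild type uncovers the deficit.

Your wheat could likewise conceal what its gene does elsewhere. You would then overcount virulent isolates, and breeders might abandon useful resistance.

For your rust that is only a suspicion, but it happens in canola blackleg, for unknown reasons. Some isolates score 7–8 out of 9 on a Westar-derived line carrying LepR1, yet only 3–4 with that gene in Topas. Other avirulent isolates stay low on both, so a single passing control proves too little.

Before starting, try your line with several known avirulent isolates and a virulent one, and set the cutoff from them. Obtain the same gene in a wheat known to express it strongly, and retest apparent virulence there, beside that line's susceptible parent. Clear resistance with full disease on the parent indicates avirulence. Until then, report high scores as undetermined.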